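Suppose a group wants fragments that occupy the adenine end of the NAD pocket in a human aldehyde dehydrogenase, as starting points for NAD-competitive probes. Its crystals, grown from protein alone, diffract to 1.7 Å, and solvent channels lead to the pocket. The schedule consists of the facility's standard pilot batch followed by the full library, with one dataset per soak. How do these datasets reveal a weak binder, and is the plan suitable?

Each dataset averages over many unit cells. If a fragment occupies a fraction q of its sites, the density at a point is

ρ = (1 − q)ρ(unbound) + qρ(bound).

Most soaks leave any given site empty, so aligned, scaled maps provide a mean μ that estimates ρ(unbound). Subtraction gives

ρ − μ ≈ q[ρ(bound) − ρ(unbound)].

PanDDA scores this difference as Z = (ρ − μ)/√(σ² + s²), where σ is the dataset's uncertainty and s is the local variation between crystals. Clusters of high Z become events, and subtracting a suitable fraction of μ exposes the bound state.

Protein density can generate events too. Loops left disordered by a missing cofactor can do so in large numbers, which favors co-crystals when the cofactor orders those loops and its pocket is expendable.

Here that pocket is the target. Bound NAD would block the wanted fragments, driving q, and with it the signal, toward zero. The group should use its apo crystals and proceed with the pilot batch and library as scheduled.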